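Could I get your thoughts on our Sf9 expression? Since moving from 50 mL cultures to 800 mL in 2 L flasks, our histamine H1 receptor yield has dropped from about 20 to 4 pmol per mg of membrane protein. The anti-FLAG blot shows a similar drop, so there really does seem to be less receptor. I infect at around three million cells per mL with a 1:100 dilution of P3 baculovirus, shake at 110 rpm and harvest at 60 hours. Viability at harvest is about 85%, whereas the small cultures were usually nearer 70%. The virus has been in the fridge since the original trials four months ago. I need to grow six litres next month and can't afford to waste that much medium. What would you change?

My best bet is that your P3 has lost titre. Higher viability with less receptor suggests incomplete infection, and four months in the fridge can do that, especially without serum. I'd make these changes, in order:

1. Amplify fresh virus from P1 or P2 at an MOI of about 0.1, or return to the bacmid. Passaging the old P3 encourages defective particles. Titre the new stock and store it dark with 2% FBS.

2. Infect log-phase cells at two million per mL with an MOI of 2 to 5. Underinfected cultures at three million keep dividing and exhaust the medium.

3. Improve aeration, which may be marginal at 800 mL. Use 500 to 600 mL per vented 2 L flask at about 130 rpm on a 25 mm orbit.

To separate the causes, compare old and fresh virus at 50 mL, alongside one 800 mL flask with fresh virus, all at your current density and speed. If only the old virus fails, it's the stock. If the large flask also lags, aeration contributes. Well-infected cells should swell and largely stop dividing by 24 hours.

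Before committing six litres, run one flask under the new conditions and measure binding at 48, 60 and 72 hours. If yield still lags, drop to 400 mL per flask. Make enough virus to use the same batch for pilot and production.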